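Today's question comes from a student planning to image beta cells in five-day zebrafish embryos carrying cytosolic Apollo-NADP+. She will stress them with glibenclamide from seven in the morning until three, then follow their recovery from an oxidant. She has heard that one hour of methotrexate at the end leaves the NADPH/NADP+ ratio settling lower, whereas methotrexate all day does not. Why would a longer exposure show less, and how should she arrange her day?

Most of us would add inhibitor and stressor together and compare half-times, and here either choice hides the effect. Continuous methotrexate removes the plateau drop. Final-hour methotrexate reveals it, but leaves half-time detectably no different, because what changes is the level at which recovery ends.

Why does timing matter? The likely explanation is that stress enlarges the NADP+ pool through NAD kinase and recruits folate cycling to reduce it. Brief methotrexate would leave that extra NADP+ oxidised. Prolonged methotrexate would also inhibit the kinase, so the extra would never form. However, other NADPH sources could compensate, or a shifted baseline could conceal the deficit. She would need to measure NADP(H) pools before crediting the kinase. Late addition works whichever account is right.

So here is her day. At seven she starts 20 µM glibenclamide, with 10 to 15 embryos per group. At two she adds 50 µM methotrexate or vehicle, leaving the stressor in. She staggers the fish so that each gets exactly those intervals. She includes unstressed controls, where an hour of methotrexate should change neither readout, and an unresponsive sensor variant, which should stay flat. Her positive control is 200 µM UK5099 for the final hour, to block pyruvate cycling. Stress slows recovery, and UK5099 slows it further.

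Under microfluidic perfusion, she records five minutes of baseline, five in 10 mM diamide and ten of washout. The anisotropy, r, falls as NADP+ rises. She fits each phase separately, without forcing recovery back to baseline, and calculates r(20 min) − r(5 min) and the time to half of each fish's own recovery. She confirms that the diamide drop has similar depth and speed across groups, and compares absolute baselines, since subtraction hides resting differences.

Her methotrexate goes in at two, and her figure shows the plateau beside the half-time.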